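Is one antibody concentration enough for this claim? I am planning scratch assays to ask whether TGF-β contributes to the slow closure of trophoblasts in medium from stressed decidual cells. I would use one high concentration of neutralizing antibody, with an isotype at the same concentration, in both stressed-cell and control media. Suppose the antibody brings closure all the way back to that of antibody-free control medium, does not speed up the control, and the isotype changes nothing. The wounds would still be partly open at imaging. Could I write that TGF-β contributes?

Yes. With that outcome, one concentration supports the claim.

A lone high dose is a problem when it fails to rescue and also slows the control. That happens with CXCL8 and CCL2 antibodies in Swan-71 scratch assays, where a lower dose restores closure and a doubled one does not. The danger is that you discard a factor that matters. In your scenario the rescue is complete, so none has been hidden.

An antibody can also imitate rescue by stimulating cells regardless of the medium. Those same chemokine antibodies increase invasion even under control conditions. You specify that the control does not speed up, and its wound is still open, so you could have seen an increase. The inert isotype argues against a general effect of adding immunoglobulin.

Run the experiment as you planned it.

1. Set up six conditions by giving each of the two media no antibody, the neutralizing antibody or an equal amount of isotype.

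2. Preincubate all the mixtures for the same time so that the antibody can bind.

3. Scratch confluent monolayers, wash away the debris, add the mixtures and photograph marked fields.

4. Leave the antibody in, and photograph those fields again before the control wounds meet.

5. Divide the area covered by the initial wound area for each well. Use the antibody-free control medium as your reference, and show all six conditions in the figure.

6. Repeat with independent batches of conditioned medium, treating the batches as your biological replicates. Report the difference from the reference with its confidence interval, so that readers can see how complete the recovery is.

You are asking whether the factor contributes, and you do not need the optimal antibody concentration to answer that. If the results come out as you describe, skip the dose series and write that TGF-β contributes to the slowed closure.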